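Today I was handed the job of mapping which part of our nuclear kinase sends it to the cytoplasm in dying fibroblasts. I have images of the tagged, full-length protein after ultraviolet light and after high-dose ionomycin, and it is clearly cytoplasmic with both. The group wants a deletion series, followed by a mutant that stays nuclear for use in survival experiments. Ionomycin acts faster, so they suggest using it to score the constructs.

Normally I would delete regions and see which construct stays nuclear, but that assumes ionomycin acts on something particular to this kinase. If it releases nuclear proteins generally, even the correct deletion could escape.

I will first image a similarly sized, identically tagged nuclear paralog alongside the kinase under both treatments, at matching times before rupture, and compare their cytoplasmic fractions with untreated replicates. A selective ultraviolet response would not validate ionomycin. I will map only under a treatment that moves the kinase alone. If neither qualifies, the cloning waits.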